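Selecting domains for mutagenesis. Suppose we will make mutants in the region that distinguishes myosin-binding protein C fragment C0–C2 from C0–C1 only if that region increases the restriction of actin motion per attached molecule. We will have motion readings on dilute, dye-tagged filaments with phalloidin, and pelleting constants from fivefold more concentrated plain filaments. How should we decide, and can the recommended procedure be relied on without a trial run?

1. Pellet both fragments across the motion titration, matching its actin concentration, dye, phalloidin, buffer and temperature. Transferred constants can overstate C0–C1 binding about twofold, falsely crediting the extra region.
2. Plot response against measured molecules per protomer. This needs no trial run, because it holds whatever causes the discrepancy. Neither does scaling the volume up fivefold, which preserves the actin per tube. Any extrapolation does need checking, construct by construct.
3. Order mutants only if C0–C2 restricts motion more at equal measured occupancy.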